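When does slow growth look like haste? Yeast geneticists often judge how long a cell waits before committing to division by how much volume it gains. But a slow grower gains less during the same wait, and so appears to have lost a brake on division.

Brain imagers face something similar. One estimate of how strongly activity spreads between neurons comes out too low when few are imaged, so a sparsely recorded animal seems to have a more subdued network. In both cases, an incidental difference leaks into the score and acquires a biological explanation.

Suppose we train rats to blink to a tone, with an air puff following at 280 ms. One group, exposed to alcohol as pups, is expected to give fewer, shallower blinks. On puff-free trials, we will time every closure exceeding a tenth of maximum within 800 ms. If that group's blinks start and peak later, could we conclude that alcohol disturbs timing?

Like growth rate and neuron count, strength of learning may be leaking in. In mice, this threshold lets through small twitches at random moments, and the poorer the learner, the greater their share. If rats do the same, exposed animals' averages will slide toward 400 ms, looking late even if their learned blinks are punctual.

Before concluding anything, plot each blink's size against its latency and look for a scatter of small ones. Then include each trial's size in the main analyses of onset and peak, showing unadjusted results too. A gap that disappears may reflect weak learning, while one that persists among large blinks of similar size supports disturbed timing.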